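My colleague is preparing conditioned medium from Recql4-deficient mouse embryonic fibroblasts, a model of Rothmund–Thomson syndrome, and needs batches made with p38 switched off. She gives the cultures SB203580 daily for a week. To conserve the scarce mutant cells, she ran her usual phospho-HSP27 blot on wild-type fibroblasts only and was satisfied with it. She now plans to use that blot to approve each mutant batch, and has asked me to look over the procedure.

The weak point is carrying a marker from wild-type cells over to mutants untested. HSP27 receives phosphate from kinases besides the p38 target MK2. In human Rothmund–Thomson fibroblasts, its Ser82 signal can withstand effective p38 inhibition even though it decreases in normal cells. The evidence is slight and is not firmly tied to RECQL4, so her mouse cells may or may not do the same at the equivalent site. If they do, she would throw away good batches.

She can find out by lysing young, proliferating cultures of both genotypes, with and without drug, on her real schedule. She should blot for total MK2, resolving roughly 45–50 kDa carefully. Inhibition is established when the upper, activated band of the vehicle doublet vanishes and the lower band stays. Without that starting doublet, the test is inconclusive. Anisomycin (30 μM, 45 minutes) and phosphatase controls will help her avoid mistaking a mouse isoform for the shift.

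She can keep her usual blot wherever it agrees with MK2. Elsewhere, she should approve batches by MK2, without escalating the dose to suppress phospho-HSP27.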